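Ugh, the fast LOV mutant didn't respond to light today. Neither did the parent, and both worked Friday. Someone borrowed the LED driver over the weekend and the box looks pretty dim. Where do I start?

Start with the LED driver, since both constructs failed and the box looks dim. Its settings were probably changed.

- Compare the current limit, dimmer and pulse mode with Friday's settings, and ask the borrower what they altered. Stay within the LEDs' rated current.
- With the power off, reseat the leads and check that the right power supply came back.
- Measure the output at the sample position. Without a meter, compare with a working box using a phone camera at fixed exposure.
- If it's still dim, try another driver. If that doesn't help, the LEDs may have been damaged.

Once brightness is back, run the parent with a dark control. If it still fails, try fresh cells and medium. Don't judge the mutant on today's run, as fast variants usually need more light.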